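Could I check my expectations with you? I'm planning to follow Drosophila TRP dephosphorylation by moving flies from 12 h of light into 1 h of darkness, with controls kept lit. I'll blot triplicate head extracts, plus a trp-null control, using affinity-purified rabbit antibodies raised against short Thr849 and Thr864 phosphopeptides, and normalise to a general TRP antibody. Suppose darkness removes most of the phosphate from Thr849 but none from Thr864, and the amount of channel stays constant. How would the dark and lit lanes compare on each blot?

The comparison depends on what the antibodies recognise and whether the phosphates survive collection unchanged. A phosphopeptide can also elicit antibodies against the unmodified sequence, and purification on that peptide doesn't necessarily remove them. Your trp-null lane wouldn't reveal this, because it loses both forms. However, hiding the loss of most Thr849 phosphate would require binding to unmodified TRP to rival the phosphate-dependent binding. With a short peptide centred on a charged phosphate, modest background is likelier, particularly if the serum was depleted on unmodified peptide. That would shrink the difference without erasing it.

General phosphothreonine recognition could also blur the sites, letting Thr864 prop up the Thr849 signal, or making the Thr864 signal dip. It would have to be a large share of the binding to change the pattern, whereas these antibodies usually depend on neighbouring residues too. Strong general recognition would probably also show as numerous bands in the null extract.

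Collection deserves some care because room light stimulates the photoreceptors, while carbon dioxide anaesthesia can cause anoxia, which opens TRP channels even in darkness. Minutes of either could shift phosphorylation, and phosphatases can continue working in a mild lysate. Snap-freezing the flies in their assigned lighting, using dim red light for the dark group, and homogenising heads directly in SDS buffer leaves little opportunity for this.

I would expect a much weaker Thr849 band in the dark lanes than in the lit lanes, probably with some residual signal. The Thr864 bands should be about equal, as should the general TRP bands, and the null should lack the TRP band on all three blots. After normalisation, the dark-to-lit ratio should therefore be well below one for Thr849 and near one for Thr864. A phosphatase-treated membrane strip would usefully confirm that the steady Thr864 signal is phosphate-dependent.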